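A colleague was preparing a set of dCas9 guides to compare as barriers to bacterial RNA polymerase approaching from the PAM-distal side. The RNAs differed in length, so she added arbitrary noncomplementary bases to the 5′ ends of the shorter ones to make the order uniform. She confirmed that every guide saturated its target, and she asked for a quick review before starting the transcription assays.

The padding should come off before she compares them. From this direction, polymerase zips the DNA back together and dislodges the guide from its 5′ end. Unpaired bases there tend to increase read-through, probably by helping the hybrid start to peel, so padded guides could look like poor barriers despite full binding. She should reorder them without filler. Because the evidence is sparse, running one guide with and without padding would be a useful check. If she wants a stronger barrier, the extension to test is a short inverted repeat that pairs with the displaced DNA strand.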